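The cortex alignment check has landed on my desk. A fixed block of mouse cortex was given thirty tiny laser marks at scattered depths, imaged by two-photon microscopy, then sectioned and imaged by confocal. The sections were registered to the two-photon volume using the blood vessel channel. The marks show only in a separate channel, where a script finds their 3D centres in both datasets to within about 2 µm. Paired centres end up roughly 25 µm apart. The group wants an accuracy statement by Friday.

I should report ordinary target registration error from the laser marks. For each one, I'll take its section coordinate p, apply the estimated mapping T, and calculate |T(p) − q|, where q is its centre in the two-photon volume. I'll convert each axis to micrometres before taking the distance.

The question I had to settle was whether anything besides registration contributes much to that number. When an expert matches anatomical features by eye, she can consistently choose the wrong spot or section, and the result may mostly measure her. That situation calls for giving both her and the algorithm a simulated stack with known transforms, so that each can be scored separately.

Here nobody judges which bit of anatomy corresponds to which. The same physical marks are detected in both datasets, with an uncertainty that is small beside 25 µm. They also played no part in the fit, since it used only the vessel channel. An annotator calibration would have nothing to correct.

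Friday's statement will give the median, spread and largest distance across the thirty marks as the registration's error at those locations.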